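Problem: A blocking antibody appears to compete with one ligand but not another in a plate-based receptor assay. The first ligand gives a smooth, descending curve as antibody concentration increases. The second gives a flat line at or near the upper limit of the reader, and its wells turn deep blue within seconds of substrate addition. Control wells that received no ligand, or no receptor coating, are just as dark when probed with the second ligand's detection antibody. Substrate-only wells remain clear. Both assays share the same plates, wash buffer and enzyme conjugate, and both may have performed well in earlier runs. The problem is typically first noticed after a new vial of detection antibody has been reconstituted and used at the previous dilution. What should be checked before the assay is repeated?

Check the second ligand's new detection antibody first. Signal without ligand or receptor means it is probably sticking to the plate or blocker, and the working first assay largely clears the shared reagents. The saturated line says nothing yet about competition.

The likely causes, in order, are these:

- The antibody is too concentrated. Compare the vial's mass, reconstitution volume and recommended working concentration with the old lot, then recalculate the dilution.
- The new lot binds the blocker or poorly blocked plastic. Try another blocker and include 0.05% Tween 20 in the diluent, avoiding milk with streptavidin detection.
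- The antibody has aggregated. Spin it at 10,000 g or more for ten minutes, and replace it if visibly cloudy.

One plate should separate these. Run threefold dilutions from the current concentration on receptor-coated wells, with and without ligand, using two blockers. Include spun antibody, wells without detection antibody and any remaining old stock. If wells without detection antibody turn blue, remake that assay's conjugate dilution and diluent.

Repeat the competition once blanks read below about 0.1 to 0.2 and uninhibited wells read 1 to 1.5 at a subsaturating ligand concentration. If no dilution separates signal from background, request a different lot.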